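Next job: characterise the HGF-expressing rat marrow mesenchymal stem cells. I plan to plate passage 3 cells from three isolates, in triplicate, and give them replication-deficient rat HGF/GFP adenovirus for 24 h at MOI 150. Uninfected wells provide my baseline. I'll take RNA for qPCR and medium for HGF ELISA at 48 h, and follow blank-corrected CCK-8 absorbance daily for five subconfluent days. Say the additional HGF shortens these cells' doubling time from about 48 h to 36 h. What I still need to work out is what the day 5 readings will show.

Let's start with the arithmetic. Over 120 hours, a 48-hour doubling time gives 2.5 doublings, or 5.7-fold growth. A 36-hour doubling time gives 3.3 doublings, or about 10-fold growth. From equal seeding, we get a ratio of about 1.8.

Could the virus or GFP cancel that? We would need to lose roughly 45% of the cells, or suffer equivalent slowing. Rat marrow stem cells take up adenovirus fairly inefficiently, so MOI 150 is a reasonable dose, and a modest early setback is more likely. Uninfected wells cannot separate vector effects from HGF effects, so we would need a matched GFP-only virus to establish the cause, but the expected direction holds.

We also need time for HGF to accumulate, and the episomal vector dilutes as cells divide. Three doublings should still leave plenty of secretion, while a delay of one or two days would trim the ratio to about 1.6 or 1.4.

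So we should see clearly higher blank-corrected absorbance in the infected wells on day 5, roughly 1.4 to 1.8 times the uninfected value, with the curves separating from about day 2 or 3. We should use a fixed CCK-8 incubation short enough to keep the densest wells in the linear range.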